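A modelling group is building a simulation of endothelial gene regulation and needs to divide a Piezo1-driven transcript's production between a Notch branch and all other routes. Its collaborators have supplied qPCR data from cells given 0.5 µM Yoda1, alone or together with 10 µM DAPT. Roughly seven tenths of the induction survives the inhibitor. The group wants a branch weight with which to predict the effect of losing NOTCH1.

The missing three tenths is about the fraction of Yoda1-evoked calcium entry that DAPT itself can remove. These data therefore cannot fix the weight.

Write induction as R(c, n), where c is calcium entry and n indicates whether Notch can signal. The model needs

w = 1 − R(c, 0) / R(c, 1).

DAPT instead supplies

d = 1 − R(c′, 0) / R(c, 1),

where c′ is entry with the drug present. If the gene ignored Notch and followed calcium proportionally, c′ ≈ 0.7c would give d ≈ 0.3 even though w = 0. The procedure follows from needing equal calcium in numerator and denominator.

1. Determine c′, since the rough figure has little evidence behind it. Using the original doses and timing, load 2 µM fura-2-AM for an hour, wash for 30 minutes and record a 60-second baseline before Yoda1. Integrate the baseline-subtracted 340/380 ratio across a fixed window including the sustained response, then subtract the matching Yoda1-free control. The calcium loss is 1 − c′/c.

2. Change n while preserving c. Use the ADAM10 inhibitor GI254023X at 5 µM, which can suppress cleavage without detectably affecting entry. Add NOTCH1 knockdown, because both proteases have other substrates. Check calcium under each.

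3. Measure R with and without Yoda1 for every treatment. Assess cleaved Notch1 at 30 minutes and transcripts at two hours, including HES1, HEY1 and DLL4 as positive controls. Normalise to the common vehicle group, since inhibited baselines can approach background.

4. Do not estimate w by subtracting the calcium loss from d, because R may be nonlinear. Lowering Yoda1 until entry equals c′ approximates R(c′, 1), giving a reasonable but unvalidated comparator for DAPT.

5. Estimate w from interventions that suppress cleaved Notch1 and spare calcium. If they leave induction intact, the data do not support a Notch branch.

Until then, leave the weight unresolved and include zero among the simulated values.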